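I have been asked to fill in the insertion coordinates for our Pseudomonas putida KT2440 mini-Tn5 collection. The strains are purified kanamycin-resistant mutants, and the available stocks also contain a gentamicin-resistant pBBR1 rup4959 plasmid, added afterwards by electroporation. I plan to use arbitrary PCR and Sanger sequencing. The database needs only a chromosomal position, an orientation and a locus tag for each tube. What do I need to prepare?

The plasmid's history makes me pause briefly. There are reports of some such constructs being rearranged in electroporated P. putida while arriving intact by conjugation. If I were explaining why a strain was smooth, I would have to inspect its plasmid, cure it, mate in another copy and score many exconjugants.

But I am only supplying coordinates. Each transposon was in place before the plasmid arrived, and a rearrangement within that plasmid cannot alter where the transposon joins the chromosome. My readout does not depend on cyclase activity at all. Ordinary junction sequencing will do.

First, I will streak each stock on LB with kanamycin, pick an isolated colony and prepare genomic DNA. I will include wild-type KT2440 DNA and a water blank to help recognize nonspecific products and contamination.

Second, I will run the initial PCR with an outward-facing transposon primer and a tagged arbitrary primer, starting with permissive annealing cycles.

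Third, I will use a little of that product in another PCR, with a nested transposon primer and a primer matching the tag. I will check the products on a gel, clean them and sequence from the transposon side.

Fourth, I will locate the transposon end in each read. Its presence shows that I have a real junction. I will trim it away and align the remaining sequence to the KT2440 reference.

Fifth, I will record the coordinate, orientation, locus tag and reference version, noting insertions that fall between genes. For short or ambiguous flanks, I will read from the other end or try inverse PCR, then confirm the position with a primer specific to that locus.

None of these entries claims that an insertion causes a colony phenotype. I will use the stocks as they are and streak the first batch today.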